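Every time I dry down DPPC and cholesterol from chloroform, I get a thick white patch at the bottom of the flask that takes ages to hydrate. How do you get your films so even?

A thick patch usually means the solution pooled as it dried, so use a larger round-bottom flask and evaporate more slowly. For 10 to 20 mg of lipid, try 3 to 5 mL of chloroform in a 50 to 100 mL flask. Rotate at about 150 rpm in a 45°C bath, starting near 450 mbar and lowering the pressure gradually.

If it still dries white, suspect moisture or cholesterol crystallising. Redissolve it in dry 2:1 chloroform/methanol and repeat, keeping cholesterol below 50 mol%. Finish with at least two hours under high vacuum.

Hydrate with both flask and buffer at 55 to 60°C for 30 to 60 minutes, since even a perfect film hydrates poorly below DPPC's 41°C transition. Swirling with a few glass beads lifts stubborn patches.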